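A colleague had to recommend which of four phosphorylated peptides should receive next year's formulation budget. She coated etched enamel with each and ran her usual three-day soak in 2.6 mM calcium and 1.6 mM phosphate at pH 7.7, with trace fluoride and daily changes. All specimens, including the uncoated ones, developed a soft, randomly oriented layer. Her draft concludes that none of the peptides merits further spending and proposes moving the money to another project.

The funding recommendation depends on a screen that may be unable to separate good coatings from bad ones. The warning is the deposit on the uncoated enamel. In such a strongly supersaturated solution, mineral probably precipitates unaided and overwhelms surface-guided growth. Daily changes and a little fluoride do not reliably prevent this.

She should hold the decision and rescreen all four in artificial saliva of recorded composition, alongside uncoated and unmodified-peptide controls. First she should confirm that the medium alone develops no sediment or rise in extinction at 405 nm over a day at 37 °C. She should then refresh it daily and examine specimens at about three and six days, checking that the controls stay largely bare.

Candidates qualify if cross-sections show aligned crystals growing continuously from the enamel. She can rank those by nanoindentation hardness recovery, (treated − etched)/(sound − etched).

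Support for these conditions comes from a single peptide family, so her candidates may still fail. Another week of incubation would, however, give her a much sounder basis for moving the budget.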